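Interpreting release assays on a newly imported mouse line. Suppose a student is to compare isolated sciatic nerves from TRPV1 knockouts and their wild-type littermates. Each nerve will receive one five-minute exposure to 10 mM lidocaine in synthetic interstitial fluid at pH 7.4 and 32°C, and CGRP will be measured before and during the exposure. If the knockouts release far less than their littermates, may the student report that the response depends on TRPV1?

A hasty reviewer might dismiss the difference as an artefact of concentrated lidocaine, and so discard a valid result. The misleading case arises at 30 mM, where a route that needs neither TRPV1 nor TRPA1 makes knockouts resemble wild type. This protocol uses 10 mM, at which release requires the channels, so the ordinary reading holds.

1. Subtract each nerve's preceding baseline from its stimulated sample, so that differences in resting release are not counted as responses to the drug.
2. Compare the corrected values between genotypes. Loss of TRPV1 removes roughly nine-tenths of the response at this concentration, so a large deficit is what you should expect.
3. Do not seek confirmation at 30 mM. Wild-type release is lower there and knockout release is higher, which would conceal a real difference.
4. Keep the claim to TRPV1. Losing TRPA1 causes a similarly large deficit, so a requirement for one channel does not exclude the other.
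5. If the knockouts release far less, report that CGRP release evoked by 10 mM lidocaine depends on TRPV1.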